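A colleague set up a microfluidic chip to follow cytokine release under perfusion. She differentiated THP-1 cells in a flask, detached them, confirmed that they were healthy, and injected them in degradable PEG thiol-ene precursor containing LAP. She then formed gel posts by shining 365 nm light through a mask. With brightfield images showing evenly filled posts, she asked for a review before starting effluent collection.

The most valuable change is to move differentiation to after the posts are formed. Masked exposure still drives radical polymerization, which flask-differentiated macrophages may tolerate much less well than monocytes. Radical damage is suspected, though detachment injury or unsuitable adhesion ligands might contribute. Neither her initial health check nor even filling shows that the embedded cells are alive.

She should load untreated suspension monocytes, pattern the posts, and then supply RPMI with 10% serum and 200 nM PMA for 72 hours. A few chips should receive no PMA as controls. At least two thorough flushes and a change to PMA-free medium should precede stimulation.

To confirm differentiation, she can digest spare posts in 300 U/mL collagenase at 37°C for up to 30 minutes and compare CD11b and CD68 with both the controls and flask-grown macrophages. Effluent cytokines should be expressed per living cell.

The benefit has not been consistent across labs, and her chip is untested. She should load a few devices each way and follow confocal live/dead counts through one week.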